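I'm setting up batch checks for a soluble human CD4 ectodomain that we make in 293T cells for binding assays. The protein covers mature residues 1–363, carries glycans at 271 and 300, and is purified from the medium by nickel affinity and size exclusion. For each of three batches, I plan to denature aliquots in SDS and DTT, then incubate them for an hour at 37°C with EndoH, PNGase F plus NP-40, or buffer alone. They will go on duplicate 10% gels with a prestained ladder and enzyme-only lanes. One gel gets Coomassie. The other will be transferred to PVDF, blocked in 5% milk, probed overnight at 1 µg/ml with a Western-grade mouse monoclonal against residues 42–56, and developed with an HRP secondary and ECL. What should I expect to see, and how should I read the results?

Your untreated protein should run at roughly 45–50 kDa, and PNGase F should bring it down by about 4–6 kDa to a sharper band in the low 40s, depending on the tag. A 10% gel should resolve that, although losing a single glycan will be a small step.

The EndoH lane is the easiest to misread. Protein collected from the medium has mostly passed through the Golgi, so you might expect complete resistance. However, secretion does not guarantee that both glycans become complex, and a site that stays high-mannose or hybrid remains cleavable. I think a one-glycan shift in some or much of your CD4 is quite plausible, and it would not by itself indicate a bad batch. Immature protein released by dying cells could also copurify, but it should lose both glycans and run almost level with the PNGase F product.

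Detection is unlikely to mislead you. PNGase F converts the glycosylated asparagines to aspartates, but residues 42–56 are far from both, so the antibody should recognize every form. NP-40 protects PNGase F from the SDS, which EndoH tolerates. The enzymes will run near 35 and 29 kDa respectively, unless they are fusion versions, and your enzyme-only lanes will identify them on Coomassie. Clipped CD4 could imitate deglycosylation, but clipping in the batch would also appear with buffer alone.

Go ahead as planned, reading each EndoH lane against its untreated and PNGase F partners. No shift means both glycans are resistant, an intermediate band means one is sensitive, and a full shift means both are. A leftover upper band after PNGase F most likely reflects incomplete digestion. Matching patterns and proportions across the three batches support consistent processing, though they do not establish binding activity, and the batch to question is one with noticeably more fully sensitive material or extra antibody-reactive fragments.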